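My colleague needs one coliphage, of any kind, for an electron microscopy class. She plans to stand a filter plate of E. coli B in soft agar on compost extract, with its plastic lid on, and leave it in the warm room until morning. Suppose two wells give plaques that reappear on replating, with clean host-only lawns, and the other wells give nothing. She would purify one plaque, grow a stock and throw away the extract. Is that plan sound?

Yes. The lid deserves a moment's thought, because a loose cover can hide phage in this kind of enrichment. Lambda grown overnight on E. coli at 37 °C comes out of soft-agar wells sealed with adhesive PCR film, yet loosely lidded agar wells yield none. In broth, the lid only lowers the titre. That is why film is the default, and why a lidded negative should be repeated under it.

Here, however, she would have a confirmed phage, and one isolate is all the class needs. Poor yield undermines negatives and titres. It cannot undo a phage that forms plaques again on replating. Whether film helps by retaining liquid or by altering gas exchange makes no difference to that conclusion.

The blank wells would matter if she were estimating how common phages are in the compost, but she is drawing nothing from them. Repeating the enrichment or comparing covers would add nothing she needs. She should pick a well-separated plaque, purify it and grow her stock as planned.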